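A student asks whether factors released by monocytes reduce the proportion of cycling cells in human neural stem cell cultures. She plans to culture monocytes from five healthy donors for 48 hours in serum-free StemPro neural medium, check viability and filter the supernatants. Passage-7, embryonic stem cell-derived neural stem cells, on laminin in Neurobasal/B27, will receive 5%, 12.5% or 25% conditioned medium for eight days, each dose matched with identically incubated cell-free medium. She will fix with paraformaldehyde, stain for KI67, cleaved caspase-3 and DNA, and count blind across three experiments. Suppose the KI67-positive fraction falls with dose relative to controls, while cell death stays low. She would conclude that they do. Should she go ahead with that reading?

Conditioned medium experiments assume that the producing cells stay healthy and alter the medium mainly by adding things to it, so I first wonder whether that holds for monocytes in a neural formulation. Without serum, some will die and spill their contents, which filtration won't remove. However, 48 hours is fairly short, and her viability check should expose substantial death. Plastic and unfamiliar medium may also activate them, but her claim doesn't depend on their being in a resting state.

Could the medium simply be spent? That would worry me with a fast-growing tumour line, but primary monocytes barely divide, and at least three quarters of the final medium is fresh. They are also unlikely to be a major sink for EGF or FGF2. Spontaneous growth factor decay and the effects of mixing StemPro into Neurobasal/B27 are covered by the incubated cell-free control at each dose.

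Next I consider the responding cells. Neural stem cells can differentiate or become crowded over eight days, lowering KI67 without any treatment. The controls share that timetable, though, and any extra differentiation or quiescence caused by the supernatant would be a route to her proposed effect. An early growth burst followed by crowding is conceivable, but would be evident in the nuclear counts she already collects.

Selective killing of cycling cells is the remaining alternative. Endpoint caspase-3 staining can miss cells that detached earlier, but low death under continued exposure makes toxicity a less likely explanation. Her readout also matches her question, since KI67 estimates the proportion of cells in cycle, and she claims nothing about cycle speed or mechanism.

I think the risk of being misled is low, and I am fairly confident she should go ahead as planned. That result would support the reading that factors released by monocytes reduce the cycling fraction under these culture conditions.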